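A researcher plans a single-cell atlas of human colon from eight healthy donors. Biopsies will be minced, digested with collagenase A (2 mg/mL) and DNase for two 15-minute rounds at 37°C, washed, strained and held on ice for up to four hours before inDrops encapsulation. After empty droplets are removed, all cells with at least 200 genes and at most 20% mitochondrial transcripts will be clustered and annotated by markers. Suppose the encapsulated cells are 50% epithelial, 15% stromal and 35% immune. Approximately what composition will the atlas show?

The detail that matters is the single 20% mitochondrial cutoff. That is generous for lymphocytes and fibroblasts, which usually fall well below it. Colonic epithelial cells, however, are rich in mitochondria, and they begin to die and leak cytoplasmic RNA once detached from their basement membrane. Mitochondrial transcripts are preferentially retained, so their share rises further. After warm digestion and up to four hours on ice, epithelial values of roughly 20–50% or more would be unsurprising.

The filter would leave the composition unchanged only if all lineages passed at similar rates. Here it cuts through the main epithelial population while sparing most other cells. The 200-gene minimum will remove some RNA-poor lymphocytes, but is unlikely to offset that loss.

For a rough estimate, suppose that 20–50% of epithelial cells and 85% of the others pass. Of every 100 encapsulated cells, that leaves 10–25 epithelial, about 13 stromal and about 30 immune cells. The atlas would then be approximately 20–35% epithelial, 20–25% stromal and 45–55% immune. The exact figures depend on sample condition, but the direction is predictable: immune cells will probably become the largest group, although epithelial cells were the largest at encapsulation. Mature absorptive colonocytes are likely to be hit especially hard, distorting the proportions within the epithelium too. Using eight donors will not average this away, because the same bias applies to each.

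The researcher should first assign broad lineages under a permissive filter, inspect the mitochondrial distributions, and then set separate thresholds, perhaps around 50% for epithelium while keeping 20% for the rest. Shortening the wait on ice and reporting retention by lineage would also help. As planned, the atlas should show something near 30% epithelial, 20% stromal and 50% immune cells.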